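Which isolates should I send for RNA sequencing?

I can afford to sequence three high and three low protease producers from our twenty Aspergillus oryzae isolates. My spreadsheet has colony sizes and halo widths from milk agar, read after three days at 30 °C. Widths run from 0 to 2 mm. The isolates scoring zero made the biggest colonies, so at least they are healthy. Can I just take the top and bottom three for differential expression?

Redo the phenotype first, or you may end up sequencing slow growers against fast ones. A rapidly advancing colony can hide all the agar it has digested, so your zeros could be good producers. Reading on an earlier day may leave too little digestion to see.

Spot roughly 1,000 conidia per plate on replicate, equally deep, nitrate-free milk plates. Give them three days at 30 °C, trace the margins, and then refrigerate them at 4 °C for seven days without letting them dry. The mycelium stalls, but its protease goes on slowly clearing the surrounding agar. On day ten, subtract colony diameter from clearing diameter and halve the result, keeping both diameters in your spreadsheet.

Try your largest spreaders first to see that they stay within the tracings. If they crowd the dish, shorten growth for everyone.

Choose candidates from the extremes, since the ability to separate close scores is untested. Before paying for sequencing, confirm them with supernatant assays from the culture conditions you will use for RNA, because protease regulation changes with conditions.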